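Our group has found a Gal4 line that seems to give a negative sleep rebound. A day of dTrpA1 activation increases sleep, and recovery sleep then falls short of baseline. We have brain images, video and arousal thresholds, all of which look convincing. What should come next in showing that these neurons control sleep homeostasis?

Find out whether both changes need the same cells. Brain lines often include ventral nerve cord neurons, which can generate an apparent rebound that video and arousal tests cannot trace. Compare activation with and without tsh-Gal80, including matched parental controls, after checking that it removes cord labelling and spares your target. Ask separately whether it alters the sleep gain and the later loss. An intact gain with no loss implicates tsh-expressing cells, probably in the cord. If both remain, homeostasis is still possible. How often drivers split this way is unknown.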